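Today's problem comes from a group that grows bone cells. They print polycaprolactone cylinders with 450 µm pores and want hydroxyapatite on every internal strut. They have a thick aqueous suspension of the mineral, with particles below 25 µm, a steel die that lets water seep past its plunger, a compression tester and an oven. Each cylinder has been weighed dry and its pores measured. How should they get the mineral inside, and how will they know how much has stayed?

The setting to write down is plunger speed. Press at about 100–200 mm/min, straight to your target force.

You may feel that 1–5 mm/min would be more careful, and that such small particles must enter such large pores. But a slow press can reach the same force and leave hardly any coating. Think about the water. A 6 mm stroke takes three minutes at 2 mm/min and under three seconds at 150 mm/min. Given minutes, the suspension probably drains until it is too stiff to enter.

So, first crush a spare cylinder and choose a force below yield, since going beyond it deforms the scaffold. Divide that force by the bore area to record the nominal pressure. Next, add suspension, about 1 mL for a cylinder 10 mm wide and 7 mm tall. Make one fast stroke in displacement control and stop at the target. You need not expel all the water. Rehearse on a spare, and if the load overshoots, lower the stop trigger before giving up speed.

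Leave the packed powder in place to support the struts. Heat slightly above your polymer's melting peak, measured by calorimetry, and establish the time on spares, because long heating narrows the pores. Cool, sonicate in water for 30 minutes, and dry.

Your coating fraction is mass gained divided by final mass, and your thickness is half the decrease in pore width. Cut a cylinder open to inspect the centre, and threshold electron micrographs to estimate coverage.

I should add that the speed advice rests on preliminary evidence from PLA and calcium carbonate, and drainage is still a hypothesis. With these materials, vary speed while holding force and heating constant, and work where mass gain levels off. Whenever a coating looks sparse, check speed first.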